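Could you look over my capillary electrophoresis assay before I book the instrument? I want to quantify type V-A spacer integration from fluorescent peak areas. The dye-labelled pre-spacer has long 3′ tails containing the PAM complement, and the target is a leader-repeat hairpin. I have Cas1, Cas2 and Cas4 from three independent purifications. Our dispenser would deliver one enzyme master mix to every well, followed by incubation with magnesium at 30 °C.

Split that master mix into two additions. Cas1 can block trimming by separately purified type V-A Cas4, so your current programme will probably give no product peak. First dispense about 5 µM Cas4 onto the pre-spacer in DTT-containing buffer, and hold for 30 minutes at 18 °C, adjusting the dose so shortened DNA survives. Then dispense 1 µM Cas1, 5–10 µM Cas2 and target, and allow 30 minutes at 30 °C. Alternatively, co-express and co-purify all three. Support comes from only one system, so keep some single-addition wells for comparison.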